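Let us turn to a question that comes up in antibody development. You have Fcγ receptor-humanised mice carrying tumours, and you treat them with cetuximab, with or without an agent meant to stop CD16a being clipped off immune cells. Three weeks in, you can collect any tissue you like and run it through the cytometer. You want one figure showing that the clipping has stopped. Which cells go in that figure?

Many of you will say the tumour's, but choose NK cells from blood. Plot the percentage that are CD16a-positive, and look for two things: cetuximab brings it below the isotype control, and adding the agent prevents that fall.

Within the tumour, the same effective pair can leave NK cells and macrophages with less CD16a. Why? Staining shows the balance of production, uptake and cleavage, and you have blocked only one. That explanation is likely but unproven, and the evidence is limited, so verify the blood pattern in your own model.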